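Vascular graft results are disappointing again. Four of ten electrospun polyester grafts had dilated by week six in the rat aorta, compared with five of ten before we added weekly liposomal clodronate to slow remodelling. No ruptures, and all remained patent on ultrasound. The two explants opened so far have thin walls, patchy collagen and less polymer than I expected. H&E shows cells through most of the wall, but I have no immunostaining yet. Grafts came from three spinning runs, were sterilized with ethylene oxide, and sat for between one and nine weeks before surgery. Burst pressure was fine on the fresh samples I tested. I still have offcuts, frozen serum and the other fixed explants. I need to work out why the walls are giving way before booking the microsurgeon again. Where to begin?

Begin with the polymer's molecular weight. Thin walls and missing polymer at six weeks make me suspect the grafts lose strength before collagen can take the load, possibly starting on the shelf. Fresh burst tests wouldn't catch that.

Today, plot diameter change for all twenty grafts against storage time, spinning run and initial wall thickness. Then work through these causes in order:

- Storage or sterilization may have damaged the polymer, since ethylene oxide cycles bring heat and humidity. Run GPC and DSC on offcuts against raw pellets, and compare fresh mesh before and after sterilization. If storage is responsible, vacuum dry, store cold in sealed foil with desiccant, and implant within two weeks. If sterilization is, request a cooler, lower-humidity cycle.
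- The polymer may degrade or creep too quickly even when undamaged, especially if it is glycolide-rich. Hold sterilized tubes in PBS at 37°C, ideally under pulsatile pressure, and measure diameter and strength at zero, two, four and six weeks. Early weakening across all runs calls for high molecular weight PCL or a reinforcing PCL sheath.
- One run may have thinner walls or poorly bonded fibres. Compare SEM and wet circumferential strength, then control spinning humidity and set acceptance limits for each run.
- Cells may be accelerating degradation or making too little matrix. Four versus five of ten says little, and clodronate may have missed graft macrophages or suppressed repair. Stain dilated and undilated explants for CD68, alpha smooth muscle actin and collagen. Polymer loss concentrated around macrophages would support cellular attack.

Check whether your offcuts were sterilized and stored with the grafts, because otherwise normal results won't clear those steps. Also, xylene and hot paraffin can remove some polyesters, so if you judged polymer loss from H&E, cryosection the remaining explants.

Leave the serum frozen and pause the clodronate. I'd book the surgeon once sterilized, stored grafts hold their diameter on the bench, using a sheath if no single cause emerges.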